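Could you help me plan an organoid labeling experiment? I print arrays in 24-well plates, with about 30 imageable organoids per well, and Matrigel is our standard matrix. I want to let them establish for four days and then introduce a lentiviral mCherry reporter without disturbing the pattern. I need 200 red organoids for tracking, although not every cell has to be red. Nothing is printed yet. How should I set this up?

Change the matrix before you print. Vector added over set Matrigel labels almost no organoids, whereas an equal mixture of Matrigel and dilute alginate microgels can give you labeling in most of them. You might expect the Matrigel between the particles, or alginate's reputedly small pores, to keep the vector out. Neither is a reliable guide to this material. Large pores or weak protein binding in dilute alginate might explain the access, but both are unproven.

1. Combine 0.5 wt% alginate with 0.1 wt% calcium carbonate. Drip in acetic acid at 1:500 and leave it stirring at 1,000 rpm overnight.
2. Blend for one minute, pass through a 100 µm strainer, and spin at 20,000g for 20 minutes. Neutralize and equilibrate with two overnight changes of medium, then spin down again.
3. Mix the packed slurry 1:1 with Matrigel at 4 °C. Resist adding extra alginate, which changes the mechanics and can alter organoid shape.
4. Print close to the surface at constant depth, as growth suffers lower down. Warm to 37 °C for 5–10 minutes to set.
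5. On day four, add vector to the overlying medium. Try several doses and exposure times in a small run first, including pure Matrigel, suspension-transduced and vector-free controls.
6. After a few days, record the share of red organoids and the share of red cells in each, across depths. Good suspension labeling with poor composite labeling should send you back to dose, depth and microgel preparation.
7. Divide your target by organoids per well times positive fraction. Assuming 0.8, you need 200 ÷ (30 × 0.8), which rounds up to nine wells.

Replace 0.8 with your own value before scaling up, because support for it comes from a single organoid type and reporter. Should you later need every cell red, transduce in suspension and select before printing.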